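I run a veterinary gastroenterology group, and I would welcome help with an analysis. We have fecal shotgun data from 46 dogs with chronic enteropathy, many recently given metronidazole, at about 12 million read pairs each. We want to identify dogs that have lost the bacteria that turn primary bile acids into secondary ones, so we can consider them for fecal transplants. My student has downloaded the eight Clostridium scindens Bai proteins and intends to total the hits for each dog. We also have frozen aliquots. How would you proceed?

I would classify the dogs on baiE, because a total could hide the very animals you want. In a depleted gut, baiA, baiB, baiCD, baiF and baiH can all be detected with almost no secondary bile acids. They belong to large enzyme families, so bacteria without the pathway probably supply the matches.

1. Expand the references for all eight proteins. Add Peptacetobacter hiranonis, an important producer in dogs, along with Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. Include homologs from outside the pathway as decoys. With C. scindens alone, you could miss divergent carriers.

2. Align the reads, starting at 80% identity over 30 residues, and require two independent fragments per gene. If sensitivity seems poor, add references. Simply lowering the cutoff can admit baiE-like genes from outside complete operons.

3. Examine a table of dogs against genes. Any gene that stays common where the rest of the operon is missing should have no deciding role.

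4. Score a dog positive if it has baiE plus baiG or baiI, and confirm that the five common genes accompany them. Score it negative if baiE, baiG and baiI are all undetected, whatever its total.

5. Mark the remaining dogs uncertain and review their alignments. Some producers lack baiG or baiI, so follow baiE if you must choose.

6. Check the depth behind each negative. Expected fragments equal read pairs × carrier abundance × gene length / genome length. At your depth, a 3.5 Mb carrier at 0.1% gives about 1.7 fragments of a 500 bp gene and will often be missed.

7. Measure bile acids in aliquots from each category. Expect substantial deoxycholic and lithocholic acids in positives and mostly primary acids in negatives.

This rule rests on thin human evidence and its cutoffs are provisional, so finish the last step before selecting dogs for treatment.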